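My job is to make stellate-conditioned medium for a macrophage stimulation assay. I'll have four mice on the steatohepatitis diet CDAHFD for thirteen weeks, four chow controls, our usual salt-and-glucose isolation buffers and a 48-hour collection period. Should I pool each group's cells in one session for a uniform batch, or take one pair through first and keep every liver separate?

Pooling assumes that each organ is clean inside, which is less certain in a sick animal. Microbes within tissue travel with its cells however carefully I work, and one affected donor seeds the whole pool.

CDAHFD isolations can be regularly contaminated when chow ones aren't, probably by intestinal bacteria lodged in the liver. My macrophages would respond to bacterial products, even after filtration, and I'd credit stellate secretions.

I'll take one pair first, with a buffer-only well and daily microscopy. Separation won't remove bacteria, though, so both groups need penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in the digest and every later buffer, plus antibiotics in the medium. I'll pipette gently, since the diet's droplet-laden, green-autofluorescent cells, apparently stellate, are easily damaged. Killed bacteria can still stimulate macrophages, so I'll also test each batch for endotoxin before use.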